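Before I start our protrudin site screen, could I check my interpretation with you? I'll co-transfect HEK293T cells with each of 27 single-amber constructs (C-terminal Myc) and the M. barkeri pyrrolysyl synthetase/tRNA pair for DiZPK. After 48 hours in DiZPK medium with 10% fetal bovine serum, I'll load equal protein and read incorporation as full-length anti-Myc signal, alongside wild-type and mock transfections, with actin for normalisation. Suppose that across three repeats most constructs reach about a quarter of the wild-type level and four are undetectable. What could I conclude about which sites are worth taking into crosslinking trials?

Because Myc is at the C terminus, chains that stop at the amber codon are invisible, and a full-length band reports translation through that position. The blot does not identify the inserted residue, so natural amino acid readthrough could in principle imitate incorporation. To change the interpretation, however, it would have to supply much of a signal equal to 25% of wild type across many different sites. Background amber readthrough in mammalian cells is typically around a percent or less, reaching a few percent in favourable contexts, and the pyrrolysyl pair is largely orthogonal in these cells. Readthrough is therefore unlikely to explain the result, and a quarter of wild type is a credible suppression yield.

Initiation at a downstream methionine could also produce tagged protein without DiZPK. That product would be shorter, and could be mistaken for full length only where both the amber codon and the new start lie very near the N terminus. It would not account for most of a 27-site panel.

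The four undetectable constructs could reflect poor codon context, transcript decay, an unstable protein or a plasmid fault. Their failure says little about whether those residues contact anything, just as good expression does not guarantee that a site lies close to a partner.

The sites giving about a quarter of wild-type signal very probably incorporate DiZPK at usable levels and are worth taking into crosslinking trials, chosen to cover the regions of interest without much weight on small differences in yield. The four negatives can be set aside unless their positions are especially valuable. A lane without DiZPK can conveniently confirm dependence during those trials, while comparison with and without UV will show which sites actually capture neighbours.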